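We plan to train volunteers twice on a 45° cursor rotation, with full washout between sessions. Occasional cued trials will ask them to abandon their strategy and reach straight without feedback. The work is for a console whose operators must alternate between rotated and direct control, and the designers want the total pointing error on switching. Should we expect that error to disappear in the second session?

Your cued trials ask people to shut something down on demand. Shutdowns are often incomplete, and the stronger the original activity, the more remains. People aim much further off target early in relearning, and part of that probably persists on cued trials. Researchers can then mistake it for implicit savings, even when implicit adaptation has diminished.

That mistake requires assigning the error to one learning process. Your designers want the total. Any aim that an operator fails to drop is a real part of the pointing error, so it belongs in your measurement.

Expect errors to persist in the direction of the learned compensation, possibly a few degrees larger early in session two. Keep the interleaved trials as planned, and report their deviation from the target as the error on switching.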